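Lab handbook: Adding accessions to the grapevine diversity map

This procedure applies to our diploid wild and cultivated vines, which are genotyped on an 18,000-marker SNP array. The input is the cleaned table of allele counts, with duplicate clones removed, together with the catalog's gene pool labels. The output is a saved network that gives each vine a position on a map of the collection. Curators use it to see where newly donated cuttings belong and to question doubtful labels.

The customary way to train such a network is to match copies of a record with different calls masked, but this transfers poorly to unseen samples. Errors can be about four times as frequent as with allele flipping, and extra masking is no cure. Step 2 therefore matters most.

1. Withhold some vines from each gene pool, because a tidy training map says little about future donations.
2. Make two views of each training vine per batch. Give each its own probability, drawn uniformly from 0 to 0.99, of flipping each marker. Replace 0 or 2 with 1, and replace 1 with 0 or 2 equally often. Keep the full range, however unnatural. Unflagged changes are thought, without direct proof, to stop the network relying on exact individual fingerprints.
3. Next, mask at a separate rate from the same range, and one-hot encode four states. This supplement exposes the network to missing calls.
4. Apply two convolutional and three dense layers, normalizing the three-number output to length one so that every vine lies on a sphere.
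5. Take paired outputs a and p, and each other vine's output n. Center each trio on (a+p+2n)/4 and scale it by its longest centered vector. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summed over n. This draws matching views together and separates different vines.
6. Run all nine combinations of flipping and masking ceilings of 0, 0.5 and 0.99 with several seeds, since the expected gain rests on slender evidence and may differ for sparse panels or weak structure. Classify withheld vines from their three closest training vines, treating one-point differences as unresolved.
7. Delete a common 20% of markers within groups of withheld vines. Confirm that these groups do not cluster, since failed probes should not determine position.
8. Embed uncorrupted records and plot them in an equal-area projection, which keeps cluster areas comparable.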